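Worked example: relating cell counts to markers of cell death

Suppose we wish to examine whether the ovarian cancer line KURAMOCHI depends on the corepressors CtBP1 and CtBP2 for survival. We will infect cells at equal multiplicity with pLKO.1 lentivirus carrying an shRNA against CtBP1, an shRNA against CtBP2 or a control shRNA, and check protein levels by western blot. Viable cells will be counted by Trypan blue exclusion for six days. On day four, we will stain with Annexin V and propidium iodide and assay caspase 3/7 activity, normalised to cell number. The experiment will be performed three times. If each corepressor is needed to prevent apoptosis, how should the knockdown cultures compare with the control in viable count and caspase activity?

Consider what an infected cell goes through. During the first day it takes up virus and integrates the vector, and over the next two or three days its existing CtBP protein decays and is diluted. If that corepressor restrains apoptosis, death genes then become active, caspases switch on, phosphatidylserine appears on the surface and, hours later, the membrane fails. The other paralog is still present, but under your premise it cannot fully compensate.

One concern is that caspase activity is transient, so day four could miss it. For that to erase the signal, nearly all susceptible cells would have to die well before the assay or only after it. Cells differ in vector copy number and in how quickly they lose the protein, so deaths should spread over several days, with day four reasonably placed to sample them.

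Dying cells also detach, and discarding the medium would remove some of those you want to measure. Pool floating and attached cells for staining and caspase measurement, and use the same population for normalisation. Some loss would shrink the difference but is unlikely to reverse it. Infection and harvesting cause stress too, but the control cells experience both, so these mainly set the background.

If each corepressor is needed, both knockdown cultures should have fewer viable cells than the control and higher caspase 3/7 activity per cell. Counts should be similar at first, then separate from around days two to four, levelling off or falling by day six as the control keeps growing. On day four, you should also see more Annexin V-positive cells, both propidium iodide-negative (early apoptotic) and double-positive (late). The two knockdowns need not be equally severe. Lower counts alone could reflect slower division, so it is the accompanying caspase and Annexin V increases that identify apoptosis.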